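A treatment can ruin a specimen for most purposes and still spare the small part that an assay detects.

Spiders kept for years in 95% ethanol at room temperature seem hopeless sources of RNA, yet they can yield thousands of gene sequences. Dehydration probably slows decay, and the assembly software needs only overlapping scraps.

Similarly, the detergent Tween-20 is expected to silence an assay that counts membrane vesicles bearing two proteins. It can raise the count instead, probably because fragments still carry both. In each case, damage is mistaken for disappearance.

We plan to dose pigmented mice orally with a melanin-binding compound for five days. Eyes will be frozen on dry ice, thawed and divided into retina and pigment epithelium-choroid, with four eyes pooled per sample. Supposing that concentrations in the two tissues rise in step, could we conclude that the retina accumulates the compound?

Here too, the handling is built around protecting a supposedly fragile signal. The compound corresponds to the RNA or vesicle proteins, and the omitted fixative to the ethanol or detergent, although no common mechanism is implied. Thawed retina tends to carry pigment away with it, so the parallel rise could be contamination, and accumulation would be unproven.

In rats, brief fixation gives cleaner layers. Limited evidence puts drug recovery near fresh values in pigmented eyes, for unknown reasons, but at half to two-thirds in albinos. Mice need a pilot.

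1. Collect any ocular fluids before removing the eye.
2. Fix in 10% neutral buffered formalin at room temperature, trying the rat time of 90 minutes alongside shorter ones.
3. Lift off the retina and check separation histologically.
4. In other dosed mice, compare fixed and fresh fellow eyes with the posterior layers undivided. Adopt fixation if they agree within assay variation.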